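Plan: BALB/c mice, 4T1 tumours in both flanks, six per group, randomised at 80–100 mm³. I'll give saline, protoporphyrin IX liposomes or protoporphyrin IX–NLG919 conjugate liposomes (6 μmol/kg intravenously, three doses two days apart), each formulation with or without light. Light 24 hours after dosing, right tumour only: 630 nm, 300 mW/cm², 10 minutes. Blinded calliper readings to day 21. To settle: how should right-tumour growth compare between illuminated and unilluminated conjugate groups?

Both groups get the same lipid, porphyrin and NLG919, so we are looking at what illumination adds. At 630 nm, protoporphyrin IX generates singlet oxygen, damaging tumour cells and vessels, and the light should reach much of a tumour roughly 6 mm across.

Could the beam itself slow growth? We deliver 180 J/cm² per session, and 300 mW/cm² may warm unpigmented tissue by several degrees, as a rough estimate. Substantial thermal killing in ten minutes needs temperatures around the mid-forties Celsius or higher, so heat is more likely to assist than dominate. We would need saline plus light to measure its independent contribution, but it would not reverse our comparison.

Could room light activate the porphyrin in our unilluminated mice? It is roughly a thousandfold weaker or less intense still, and much of it is absorbed superficially, so it should not close the gap.

We should expect right tumours to grow clearly more slowly with conjugate plus light, perhaps stalling or shrinking after some early swelling, and to be smaller at day 21. Unilluminated conjugate should give at most a modest delay relative to saline, through IDO inhibition. The difference should be mainly photodynamic, and some regrowth after treatment is likely.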